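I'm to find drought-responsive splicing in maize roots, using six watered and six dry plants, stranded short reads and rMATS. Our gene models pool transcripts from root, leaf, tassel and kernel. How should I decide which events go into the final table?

My list of possibilities describes more than my material contains. In that position, something missing can look responsive, probably because it shares measurable pieces with something that really responds.

A kernel-only isoform could thus give rMATS an event template that changing root reads fill in. I'd expect a longer list, with extra real events mixed among nonexistent ones, and I might credit roots with a kernel splice form. The evidence comes from synthetic genes, so for maize this is a suspicion to check.

A stricter P won't settle it, as it can't establish that both paths exist. I'll run one set of alignments against the pooled models and against those supported in wet or dry roots, then match events by coordinates. For each call, especially those unique to the pooled models, I'll require split reads over every junction of both paths, combining the treatments. I'll keep the supported calls and take the important ones to RT-PCR.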